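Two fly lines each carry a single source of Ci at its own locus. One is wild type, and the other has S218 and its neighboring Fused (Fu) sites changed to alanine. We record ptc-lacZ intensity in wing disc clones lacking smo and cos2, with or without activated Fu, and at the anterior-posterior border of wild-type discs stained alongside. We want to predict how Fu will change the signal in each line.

Removing Cos2 blocks processing, so baseline signal reflects full-length Ci. Adding Fu gives the effect D = (clone intensity with Fu − clone intensity without Fu) / wild-type border intensity.

Blocked processing might seem to guarantee a larger D. However, Cos2 probably also helps Fu activate Ci through incomplete sites. Intact Ci needs no such help, so its D is strongly positive. Losing a cluster leaves D near zero or negative, even for variants that respond strongly with Cos2. The inhibition is unexplained and thinly documented, so test D two-sided and repeat with Cos2 present.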